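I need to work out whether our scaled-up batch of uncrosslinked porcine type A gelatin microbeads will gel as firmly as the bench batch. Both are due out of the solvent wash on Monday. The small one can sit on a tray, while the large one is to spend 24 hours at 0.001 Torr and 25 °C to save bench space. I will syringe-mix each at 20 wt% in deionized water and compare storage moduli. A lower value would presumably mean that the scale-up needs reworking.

A modulus taken just after mixing comes from beads that have had under two minutes in water, so it reflects how quickly they hydrate as well as how firm a gel they can make. That makes the two drying routes a problem. High vacuum slows wetting even at room temperature, stretching a droplet's absorption from about one second to roughly six. The large batch would hydrate later, gel later and look softer, and I could end up reworking a perfectly good process.

Above all, then, I need enough tray space for both. I will spread them thinly in a ventilated spot at atmospheric pressure, allow 24 hours at 25 °C and about 25% relative humidity, and cap the jars with no final pump-down. Any question about residual solvent gets its own measurement.

For each run I will weigh 400 mg of beads into one syringe and draw 1.6 mL of deionized water into a second. After clearing trapped air and coupling them, I will do 100 back-and-forth cycles at 25 °C, using a metronome to keep to one cycle per second. The gel goes directly onto parallel plates for a storage modulus at 25 °C, 1 Hz and 0.5% strain.

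Cycle count, air removal and time in water must be the same throughout. I also need to confirm under the microscope that the bead sizes match, since a coarser batch can give a much softer gel.

Should someone put the large batch under vacuum before I get to it, it won't be wasted. I would rest beads and water in a single syringe for 60 minutes at room temperature before mixing, and treat the bench batch identically. After that soak, the two drying routes give comparable stiffness.

I am cancelling the pump booking and air-drying both batches on Monday.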